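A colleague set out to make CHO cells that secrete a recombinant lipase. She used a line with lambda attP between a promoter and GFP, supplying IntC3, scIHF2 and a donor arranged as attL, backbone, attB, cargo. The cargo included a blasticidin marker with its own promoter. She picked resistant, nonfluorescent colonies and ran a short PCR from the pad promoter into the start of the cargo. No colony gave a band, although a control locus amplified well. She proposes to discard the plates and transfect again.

When a donor offers both attB and attL, IntC3 tends to insert the entire plasmid through attL. Her blank gel is therefore compatible with successful targeting. Opening her donor at attL gives pad promoter, attP, backbone, unused attB, cargo, attL, GFP. The whole backbone would separate her primers, defeating a short PCR, while her marker would still work.

She should keep the plates and run four junction reactions together.

| Route | Upstream short product | Downstream short product |
|---|---|---|
| Whole donor through attL | Promoter to backbone | Cargo end to GFP |
| Whole donor through attB | Promoter to cargo start | Backbone to GFP |
| Backbone-free circle | Promoter to cargo start | Cargo end to GFP |

All three routes need testing because the preference rests on limited evidence from one human locus and may differ in hamster cells. Resistance and loss of GFP cannot distinguish them. She should subclone positives, sequence both junctions, verify internal order by PCR, and check copy number with a Southern fragment extending into flanking DNA. If she requires entry through attB, she should delete attL before transfecting again.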